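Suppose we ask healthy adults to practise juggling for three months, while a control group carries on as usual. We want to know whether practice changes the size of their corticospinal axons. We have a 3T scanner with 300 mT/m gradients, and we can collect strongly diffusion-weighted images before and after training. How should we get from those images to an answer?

The same two high-b shells give you two axon radii, and in the healthy adult corticospinal tract they disagree. The spherical-mean radius typically sits about a tenth above the spherical-variance radius, and their profiles along the tract hardly match. Yet each repeats to within about 5%. Compute just one, and you could take model error for anatomy. So we compute both, at every visit.

First, acquire b = 6 and 30 ms/µm² with 120 and 240 directions and Δ/δ = 30/15 ms. Add lower shells, and estimate intracellular parallel diffusivity, D∥, from b ≤ 6.

Second, fit order-six spherical harmonics under a Rician noise model. Average the zeroth-order norm, M, and second-order norm, V, within coherent segments with strong signal. Single voxels are too noisy, and V collapses at crossings.

Third, calculate perpendicular diffusivity twice:

D⊥ = ln[M₆/(√5 M₃₀)]/24

D⊥ = ln[kV₆/(√5 V₃₀)]/24, where k ≈ (1 − 0.05/D∥)/(1 − 0.25/D∥).

Convert each using r = [(48/7)δ(Δ − δ/3)D₀D⊥]^(1/4), with D₀ = 2.5 µm²/ms.

Fourth, and this matters most, compare the radii with paired tests and Lin's concordance. Our single-cylinder model predicts equality. Agreement lets us continue, though it cannot prove that only axons contribute.

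Fifth, if they differ, feed the pipeline synthetic cylinders with our protocol and noise, and redo the real data with D∥ from 2.0 to 2.6 µm²/ms. A missed radius or a vanishing gap sends us back to the acquisition or fit. Otherwise, the model is the likely culprit.

Why not simply trust the variance? In simulations of straight axons without exchange, it cancels cell bodies, but astrocytes and oligodendrocytes raise both radii. Noise also biases it more readily.

If our jugglers' gap persists, then, we will test the training effect on both values and present them as effective MR radii, without saying which cells are responsible.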